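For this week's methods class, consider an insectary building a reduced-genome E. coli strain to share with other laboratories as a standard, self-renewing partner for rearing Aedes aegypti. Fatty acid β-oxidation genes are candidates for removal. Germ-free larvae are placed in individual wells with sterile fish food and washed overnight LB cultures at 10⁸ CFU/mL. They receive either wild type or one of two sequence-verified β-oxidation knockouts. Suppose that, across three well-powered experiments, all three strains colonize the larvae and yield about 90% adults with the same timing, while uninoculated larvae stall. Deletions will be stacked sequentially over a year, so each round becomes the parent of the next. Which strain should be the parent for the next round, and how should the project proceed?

At first sight either knockout has earned its place, so let's see what the result covers. Could the larvae be developing without bacterial help? The uninoculated ones stall, so no. Faulty deletions or a noisy comparison don't explain it either, given the sequencing and three well-powered experiments. I believe β-oxidation is dispensable in these wells.

But this assay was built to ask whether a bacterium can support one batch of larvae. It supplies a huge population freshly grown in rich broth, so the cells need do little multiplying or enduring on their own. You want a self-renewing partner, which I take to mean one that keeps itself going in the rearing system. That strain must regrow from a small carryover, live on fish food and larval waste, and survive lean periods between cohorts.

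Would these particular genes matter more there? From E. coli physiology, growth in LB runs mainly on amino acids, whereas β-oxidation lets cells use dietary fatty acids and recycle their own membrane lipids during starvation. Fish food contains plenty of fat. It also contains protein, so the mutants may manage, but starting at 10⁸ CFU/mL could conceal a substantial defect. Finding them inside larvae doesn't settle this, because the larvae are continually eating from that dense suspension.

So there is a credible risk, though no evidence yet, that a knockout rears the first cohort perfectly and dwindles over later ones. For a standalone strain we might accept that. Here every subsequent deletion inherits the choice, and a late failure could mean repairing and revalidating a year's constructions.

I would keep wild type as the parent for the next round and carry on with other candidate deletions. Alongside that, passage both knockouts and wild type separately through about three full mosquito generations, seeding each new cohort only with a small carryover of aged rearing water, and compare bacterial counts and adult yield. If a knockout keeps pace without returning to LB, add that deletion in a later round.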